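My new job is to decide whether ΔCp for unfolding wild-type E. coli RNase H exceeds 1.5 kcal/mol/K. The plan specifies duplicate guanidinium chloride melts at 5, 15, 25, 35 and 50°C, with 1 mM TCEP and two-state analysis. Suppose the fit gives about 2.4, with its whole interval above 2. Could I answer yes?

I'm imposing one description across the whole range, and wherever it fails, the estimate inherits the error. Ecologists likewise underestimate ammonia oxidation by treating an isotope label as constant while microbes dilute it.

Here apparent ΔG plateaus below 15°C, an unexplained effect that depends on one cysteine despite reducing agent. My 5°C point will therefore flatten the curve and lower ΔCp. Anyone wanting the value itself would need to fit above the plateau.

But I'm asked only whether it clears a threshold. A false yes requires an upward bias, and this one runs downward, so removing it would widen the margin. I'll run the fit as planned and, given that result, report that ΔCp exceeds 1.5.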